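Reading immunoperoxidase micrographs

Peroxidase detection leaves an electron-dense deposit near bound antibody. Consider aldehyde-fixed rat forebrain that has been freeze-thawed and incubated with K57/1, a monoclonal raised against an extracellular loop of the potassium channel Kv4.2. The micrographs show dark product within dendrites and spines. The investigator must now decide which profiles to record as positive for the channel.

The usual approach predicts the deposit's location from the immunogen, which here would wrongly dismiss intracellular product as background. In fixed rodent brain, K57/1 specifically labels the membrane's cytoplasmic side. Score these profiles as positive, provided that staining disappears in identically processed knockout tissue and matches that of a Kv4.2 C-terminal antibody. Because peroxidase product diffuses, confirm the side with immunogold, examining both sides of the membrane. Evidence for this reversal is qualitative and concerns one antibody, so determine the labeled side afresh for each antibody and preparation.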